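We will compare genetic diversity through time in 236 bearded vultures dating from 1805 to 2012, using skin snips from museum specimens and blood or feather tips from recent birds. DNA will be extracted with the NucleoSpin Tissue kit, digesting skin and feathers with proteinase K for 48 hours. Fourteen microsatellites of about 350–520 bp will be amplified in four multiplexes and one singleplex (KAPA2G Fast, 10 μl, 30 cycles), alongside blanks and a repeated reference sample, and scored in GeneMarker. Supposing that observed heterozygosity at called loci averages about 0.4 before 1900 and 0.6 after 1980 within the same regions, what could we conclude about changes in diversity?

The comparison assumes that a heterozygote is equally likely to be recognised in an old skin and a recent sample. DNA in nineteenth-century skins is usually broken into fragments mostly shorter than roughly 200 bp, so intact templates of 350–520 bp will be rare. Many reactions will fail, and those that succeed may start from only one or two molecules. Often just one allele, usually the shorter, will amplify, and a heterozygote will be scored as a homozygote. Recent blood will suffer very little from this, and feather tips generally far less than old skins.

The error needed is well within reach. If true heterozygosity were 0.6 throughout, miscalling one third of the historical heterozygotes would give exactly 0.4. Dropout of that size or greater is plausible with such long amplicons, and it could even conceal a real decline. Restricting the analysis to called loci does not help, because a false homozygote is still a call. Blanks detect contamination and a good reference sample checks run consistency, but neither measures dropout in the skins. Matching regions leaves the problem untouched, since DNA quality is tied to date.

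These figures therefore would not show that diversity increased. The likeliest explanation is allelic dropout in the older specimens, with the true trend left unknown. Supporting signs would be more missing calls and a greater heterozygote deficit in older samples and at longer loci. Expected heterozygosity is less sensitive to dropout, but it and allelic richness can also be biased.

The remedy is to redesign the primers for products of roughly 80–150 bp, or use SNP capture suited to degraded DNA, and type both periods with the same markers. Historical genotypes should be built from at least three independent PCRs, with more for apparent homozygotes, so that dropout can be estimated directly before the periods are compared.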